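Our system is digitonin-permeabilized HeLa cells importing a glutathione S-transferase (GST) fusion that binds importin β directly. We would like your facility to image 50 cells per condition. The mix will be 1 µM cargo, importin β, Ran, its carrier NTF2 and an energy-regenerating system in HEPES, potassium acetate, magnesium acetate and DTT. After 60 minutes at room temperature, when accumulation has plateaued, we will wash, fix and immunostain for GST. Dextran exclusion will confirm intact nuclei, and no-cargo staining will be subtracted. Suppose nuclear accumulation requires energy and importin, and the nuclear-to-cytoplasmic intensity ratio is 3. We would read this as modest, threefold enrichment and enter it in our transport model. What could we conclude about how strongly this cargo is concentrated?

Let's see where the cargo goes. It starts at 1 µM in the bath, and because digitonin has opened the plasma membrane, that bath is the pool the nuclei draw from. Dextran exclusion would show that the envelopes are intact, and dependence on energy and importin would support active import. At the plateau, then, the enrichment you want is the nuclear concentration divided by the concentration in the surrounding solution.

Next you wash. A GST fusion is a fairly large dimer, so much of the nuclear cargo may stay put through a brief wash. But the soluble cargo outside leaves with the buffer, and that was your denominator. What remains in the cytoplasm is whatever stuck to membranes and cytoskeleton or escaped rinsing. Subtracting no-cargo staining removes antibody background, but can't restore the lost pool.

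Could the residue still stand in for the bath? Only by coincidence. If it were equivalent to 0.1 µM, a ratio of 3 would mean 0.3 µM retained in the nucleus. If sticky structures held 10 µM, the same ratio would mean 30 µM. So three isn't even a safe lower bound. Fixation and unequal antibody access could shift it further, and imaging 50 cells would only make the wrong ratio more precise.

You could conclude that the cargo accumulates in an energy- and importin-dependent way, but you couldn't say how strongly, or even that the enrichment is modest. I'd keep the 3 out of the model and instead image fluorescently labelled cargo by confocal microscopy at the plateau, unwashed and unfixed, dividing the nucleoplasmic signal by that of the adjacent bath. Check with cargo dilutions that the detector is linear over that range, and if the model needs free cargo, use photobleaching to estimate how much of the nuclear signal is immobile.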